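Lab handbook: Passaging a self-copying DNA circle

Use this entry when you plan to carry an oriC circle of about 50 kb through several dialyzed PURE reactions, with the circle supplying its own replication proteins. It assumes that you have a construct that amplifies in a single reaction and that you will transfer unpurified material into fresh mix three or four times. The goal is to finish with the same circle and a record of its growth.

1. Begin with verified full-length DNA at 50 pM in 10 µl of your replication-competent PURE mix, so that you bring in no smaller circles.
2. Include 8% (w/v) dextran 200,000 in the reaction and in the 150 µl of tRNA-free outer buffer, every time. This step matters most. Without it, undersized byproducts emerge by about the second or third passage, even when the first looks fine.
3. Use a 6–8 kDa membrane to exchange small molecules, and shake at 500 rpm and 37°C for nine hours.
4. Dilute a sample fivefold into replication buffer with supercoiling and repair enzymes and 0.2 mg/ml RNase A. Give it 15 minutes at 37°C to prepare the circles for measurement.
5. Quantify the full-length supercoiled band on 0.5% agarose against a dilution series, and reseed at 50 pM. If smaller bands develop, restart from verified DNA and shorten the series or try compartments.
6. Finish by round five, which is as far as protection is known to extend. Sequence the product, since oriC mutations can still spread.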